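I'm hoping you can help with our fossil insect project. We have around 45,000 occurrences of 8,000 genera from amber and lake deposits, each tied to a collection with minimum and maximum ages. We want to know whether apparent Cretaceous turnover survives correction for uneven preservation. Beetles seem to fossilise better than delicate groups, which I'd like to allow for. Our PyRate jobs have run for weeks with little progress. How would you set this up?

You need Gibbs sampling for the origination and extinction times, and the crucial choice is to run it without -mG, the Gamma model of preservation differences among lineages. Your beetles make that option tempting. However, the combination can yield convincing traces while replicates disagree greatly about preservation, and a long-stable posterior may suddenly jump. Poor mixing is the likely reason. The evidence comes from some large marine datasets, and the error has no established size or direction, so check your own runs as described below.

First, include Jurassic and Paleogene records to keep edge effects away from the Cretaceous. Generate ten dated versions of the data, giving all fossils in a collection the same randomly drawn age.

Next, run -PPmodeltest. If it favours time-varying preservation, put the shifts at stage boundaries, or series boundaries for a very long record. Add -pP 1.5 0 to estimate the prior's rate. That gamma prior does not switch on -mG.

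Launch the Gibbs runs at 10 million iterations with 10% burn-in, and continue until no effective sample size is 200 or lower.

Before combining anything, draw all ten preservation curves on one plot and inspect each bin. Large differences suggest nonconvergence, which would pass for dating uncertainty once pooled. To distinguish them, repeat independent chains on a single set of ages.

Then analyse a manageable group with both Gibbs and Metropolis-Hastings. Their rates and times should sit on the one-to-one line.

Because Gibbs sampling blurs diversification rates, use -ginput to obtain each replicate's mean origination and extinction times for LiteRate. Allow 200 million iterations initially, confirm convergence, and combine the replicates after burn-in.

Finally, acknowledge that this treats beetles and delicate insects as equally preservable. Matching samplers confirm only the computation. If those differences could affect your conclusion, explore -mG under Metropolis-Hastings in smaller subsets. Retain it with Gibbs only if long independent runs agree.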